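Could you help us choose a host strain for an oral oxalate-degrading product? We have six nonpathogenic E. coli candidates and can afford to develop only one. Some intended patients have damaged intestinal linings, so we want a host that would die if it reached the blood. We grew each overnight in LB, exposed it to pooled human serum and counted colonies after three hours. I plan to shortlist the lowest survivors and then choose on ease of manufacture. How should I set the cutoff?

Hold off on the cutoff, because the ranking itself may change. An E. coli strain that serum kills after growth in LB can multiply in serum after growth in glucose minimal medium. Cells taken straight from mouse feces appear to behave more like the minimal-medium cultures. The shift differs among strains, so you cannot correct your existing counts with a common factor.

1. Grow all six candidates, plus sensitive and resistant controls, in both LB and M9 salts with 0.4% glucose, 2 mM MgSO₄ and 0.1 mM CaCl₂. Wash the starters before diluting them 1:100. Leave iron, yeast extract and casamino acids out of the M9, and supplement only true requirements.
2. Incubate at 37°C for 16–24 hours, using growth curves to match growth phase.
3. Wash twice in PBS and dilute to about 10⁶ CFU/mL in PBS with calcium and magnesium. Calibrate optical density for each strain in each medium.
4. Promptly mix one part cells with nine parts normal or heat-inactivated serum from one pool. Plate at zero, one and three hours, and repeat on separate days.
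5. Calculate F = CFU(t)/CFU(0), leaving it uncapped. Values below one mean killing, values near one mean persistence, and larger values mean replication. Complement's contribution is log₁₀(F inactivated/F normal).
6. Check the controls in both media, then rank each candidate by its highest F in normal serum. Shortlist those killed after both preparations.
7. If possible, colonize germ-free mice with one finalist per group for five days. Suspend fresh feces, remove debris with a slow spin, wash the bacteria and assay them without culturing. Give priority to any strain still under consideration whose media disagree.

That last check matters because the resemblance to gut cells rests on few strains in mice lacking other microbes. Growth in serum would flag a hazard, although it would not show that a strain can leave the gut. Compare manufacturability once you have the revised shortlist.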